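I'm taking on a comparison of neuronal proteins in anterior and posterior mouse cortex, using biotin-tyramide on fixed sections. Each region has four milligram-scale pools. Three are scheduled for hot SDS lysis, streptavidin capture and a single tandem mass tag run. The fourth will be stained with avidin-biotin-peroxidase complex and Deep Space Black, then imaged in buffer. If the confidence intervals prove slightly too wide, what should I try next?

Variation between runs would be most people's suspect, but these samples share one run.

What I notice is that a quarter of the material counts as lost merely because it has been treated. Detection can depend on a tiny feature that is tougher than the specimen. In expansion microscopy, even protease-digested brain can be usefully restained, possibly because antibodies still find fragments to bind.

My durable feature is covalently bound biotin, which hot SDS probably frees from avidin. Sections stained this way give broadly normal abundance profiles, so omitting them widens my intervals by about 30% needlessly.

The stained pools are therefore my next replicates, and I should include them from the outset. I'll sonicate each separately in the 4% SDS buffer, heat at 99 °C for an hour, capture at 2% SDS and give each its own channel. Since the evidence is thin, I'll confirm that stained-to-unstained log ratios fall within the scatter between unstained pools, and keep them as technical replicates if they do.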